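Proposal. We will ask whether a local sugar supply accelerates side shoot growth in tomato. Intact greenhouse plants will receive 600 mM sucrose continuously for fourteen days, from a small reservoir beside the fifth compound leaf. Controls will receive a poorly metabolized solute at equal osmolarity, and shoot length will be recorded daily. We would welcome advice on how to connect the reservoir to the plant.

Review. Many readers will ask about osmotic effects, but the matched control already addresses them. The harder matter is moving so concentrated a liquid across a gap for so long. Any connector that spreads it over a porous surface gives water a chance to leave, and what was dissolved may then be deposited in transit.

The customary connector, a cotton wick through the stem, is just such a surface. Sucrose retained there would reduce the dose by an unknown amount, and you could dismiss an effect of sugar that was never properly tested.

Roses show this deposit at 300 mM and above, even when the wicks are shielded against drying. Evaporation is the likely explanation, and the limit probably shifts with humidity and sealing. The evidence comes from one cultivar, so in your greenhouse I can only suspect the same trouble. Looking for crystals on a few spare wicked plants would check it.

I recommend retaining 600 mM (205 g/L) and piloting the route used for strong solutions in rose, the leaf's central stalk or rachis. Cut the fifth leaf back to its two lowest leaflets, and immediately place the cut tip in a supported 1.5 mL tube of feed. Weigh it alongside a plant-free tube throughout both weeks; if tomato takes up the solution, the feeding tube should lose more. Keep the tip submerged, and remove another 0.5 cm after seven days, or earlier if uptake stops, reimmersing without delay.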